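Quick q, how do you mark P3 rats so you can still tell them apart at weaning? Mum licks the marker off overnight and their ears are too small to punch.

Tattoo their paws. It works well at P3, takes seconds per pup, and Mum can't lick it off. Use a sterile 29 or 30 gauge needle and animal tattoo paste, such as Ketchum green, which shows up better than black if your strain is pigmented. Check that tattooing is on your animal protocol first.

Move the litter onto a warm pad with some home bedding. Clean the paw, dip the needle tip in paste, and prick at a shallow angle just into the skin of the palm or sole, giving it a slight twist. You only need to leave a dot, so there's nothing to inject. Blot with damp gauze, and repeat if the dot wipes away. Bleeding usually means you've gone too deep. Use a fresh needle for each pup, then rub them with bedding and return them together, ideally within ten minutes.

For the code, call the left front paw 1, right front 2, left hind 4 and right hind 8, and add up the marked paws. That gives you 15 pups per litter. Mark everyone, so a faded pup can't be mistaken for a deliberate blank, and record sex as a cross-check. Draw the code on the cage card using the pup's own left and right, because it's easy to swap sides when they're belly up.

Check the dots the next day and then weekly, redoing any faint ones. You can ear punch from about P14, so transfer the IDs then or at weaning, while the tattoos are still clear.

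If the paws must stay untouched for sensory or gait testing, tattoo dots along the tail instead. Toe clipping is a last resort that needs specific approval, and is usually only justified if you also need early genotyping tissue. Until the paste arrives, you can get by with marker on the back and tail base, dried fully before the pups go back and renewed morning and evening.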